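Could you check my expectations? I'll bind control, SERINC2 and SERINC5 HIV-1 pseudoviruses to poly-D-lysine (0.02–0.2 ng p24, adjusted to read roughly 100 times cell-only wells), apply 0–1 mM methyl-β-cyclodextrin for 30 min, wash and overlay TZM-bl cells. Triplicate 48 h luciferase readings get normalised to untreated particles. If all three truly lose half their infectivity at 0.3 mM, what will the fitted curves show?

The first consideration is whether the SERINC5 signal could run into background. SERINC5 lowers infectivity per particle, so at equal p24 those wells might start dim and flatten early, resembling resistance. Here, however, the inputs are adjusted so that every virus starts at roughly 100 times the cell-only reading. Halving infectivity takes that to about 50 times background, and even without subtraction the normalised value would be 50.5% instead of 50%. A 90% loss would still read about 11 times background. The floor would distort the midpoint only if the starting signal were just a few times background.

Matching the signals does mean using up to tenfold different amounts of virus, which could matter if the particles used up the cyclodextrin's capacity for cholesterol. As a rough estimate, 0.2 ng p24 represents a few million particles carrying a picomole of cholesterol or less, whereas 100 µL of 0.3 mM cyclodextrin contains 30 nanomoles. That excess of more than ten thousandfold makes the effective dose essentially the same for all three.

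Residual cyclodextrin could also extract cholesterol from the TZM-bl cells and reduce entry independently. That generally requires concentrations approaching the millimolar range, and washing the immobilised particles before adding cells should leave only a small fraction of the 1 mM top dose.

The fitted curves should therefore all fall from 100% and cross 50% at about 0.3 mM, giving half-inhibitory concentrations that agree within experimental scatter. They will overlap throughout if their slopes and plateaus are also alike, and SERINC5 should show no artificial resistance. Subtracting the cell-only reading before normalising will remove the remaining floor of about 1%.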